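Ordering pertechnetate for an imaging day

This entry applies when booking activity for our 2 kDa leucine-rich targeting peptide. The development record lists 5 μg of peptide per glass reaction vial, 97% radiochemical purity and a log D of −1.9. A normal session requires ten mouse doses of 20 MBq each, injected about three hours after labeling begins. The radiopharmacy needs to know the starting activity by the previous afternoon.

1. Assume recovery below 20% until it is measured. Hydrophobic residues can bind most of this peptide to plain glass regardless of log D, and purity checks miss it. Generic surface estimates can be twofold low or worse.

2. Calculate starting activity as required activity / (recovery × purity × decay factor). Here, 200 / (0.20 × 0.97 × 0.71) is about 1450 MBq, and even that may fall short. Ignoring recovery gives only 290 MBq.

3. Before ordering that much, try 5, 15 and 30 μg in silanized vials beside an untreated control, under session conditions. Treated glass with modest carrier reduces adsorption.

4. Assay the liquid and drained vial, and divide decay-corrected withdrawn activity by starting activity. The default above is weakly supported, and silanization may leave some loss.

5. Check the resulting molar activities by biodistribution. Tumor uptake can be best with some carrier present, but the optimum varies between systems.

6. Confirm recovery at full scale and order using that value, because every dose depends on it.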